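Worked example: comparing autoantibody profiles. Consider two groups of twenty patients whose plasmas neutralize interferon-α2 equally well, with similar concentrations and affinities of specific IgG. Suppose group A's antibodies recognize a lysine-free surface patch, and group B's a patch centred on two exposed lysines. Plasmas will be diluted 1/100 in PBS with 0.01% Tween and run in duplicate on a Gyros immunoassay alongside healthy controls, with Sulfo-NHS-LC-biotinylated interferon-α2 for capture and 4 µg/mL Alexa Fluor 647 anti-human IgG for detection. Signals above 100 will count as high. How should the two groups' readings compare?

Group A should read high, while group B will probably read lower, and some may fall below 100 despite neutralizing equally well.

Sulfo-NHS-LC-biotin reacts with primary amines, including exposed lysines. It removes their positive charge and attaches a bulky linker, which can also tether that face to the streptavidin column. This damages or hides group B's epitope while largely sparing group A's. The size of the gap depends on how completely those two lysines are labelled, since molecules unmodified there can still capture antibody.

Lower readings in group B would thus reflect the capture reagent, not less autoantibody. For a fair comparison, use interferon biotinylated at a single terminal tag away from both patches.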